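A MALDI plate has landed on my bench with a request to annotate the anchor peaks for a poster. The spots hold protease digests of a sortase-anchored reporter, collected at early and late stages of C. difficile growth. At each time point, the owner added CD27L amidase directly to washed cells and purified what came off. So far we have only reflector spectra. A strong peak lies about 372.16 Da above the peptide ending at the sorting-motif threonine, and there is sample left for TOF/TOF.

That difference gives me a composition of one Ala, one Glu and one meso-diaminopimelate (mDAP). The word "amidase" tempts me to put Ala first. But whole cells bring their own hydrolases, and CD27L's annotation does not prove where it cuts. This preparation can yield stems missing L-Ala, and a tetrapeptide shortened that way has exactly the tripeptide's formula. Using MALDI changes nothing about cuts made in the tube.

My working label will therefore put D-Glu first, mDAP next and D-Ala last, marked provisional.

I will inspect both time points for a companion at +301.13 Da, since an alanine-free stem would corroborate trimming. I will also check +358.15 for the trimmed Gly form, +673.29 for a trimmed dimer and +443.20 for the full tetrapeptide.

The deciding step is to fragment the strong peak. Losing 129.04 Da while y ions keep an extra 243.12 Da would put Glu at the front, and losing 89.05 Da would put Ala at the end. Losses of 71.04 and 200.08 Da would favor the untrimmed tripeptide. I need several consistent ions that the reporter itself cannot supply, especially as the evidence for trimming is narrow. The D and L labels will remain inferences.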